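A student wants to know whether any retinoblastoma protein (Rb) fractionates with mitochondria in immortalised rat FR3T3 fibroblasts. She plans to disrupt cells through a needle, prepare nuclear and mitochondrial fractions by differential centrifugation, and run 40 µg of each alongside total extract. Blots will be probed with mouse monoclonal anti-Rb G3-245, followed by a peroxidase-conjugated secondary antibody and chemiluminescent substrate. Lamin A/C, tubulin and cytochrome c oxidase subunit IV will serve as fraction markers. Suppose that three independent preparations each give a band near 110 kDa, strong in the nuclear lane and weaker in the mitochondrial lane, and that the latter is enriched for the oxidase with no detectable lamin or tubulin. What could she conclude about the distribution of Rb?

If her conclusion proved wrong despite clean markers, one possible cause would be the band's identity, which those markers can't test. An unrelated mitochondrial protein would have to bind G3-245 and also migrate with Rb. This is a well-established monoclonal, and here it gives the expected size and nuclear predominance, so that coincidence is unlikely. Rb depletion or an antibody to another epitope would provide confirmation, but nothing in the result points to cross-reaction.

The other possibility is nuclear material that lamin doesn't report. Intact nuclei or envelope fragments sufficient to give a clear Rb band should also give detectable lamin at a comparable sensitivity. Soluble Rb leaking from nuclei should mostly stay in the supernatant, and the absence of tubulin shows that little supernatant was carried over. Lamin-free chromatin could escape both checks, but needle disruption is unlikely to release much of it without also fragmenting the lamina. Reprobing for histone H3 would cover that cheaply.

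She can reasonably conclude that Rb is mainly nuclear in FR3T3 cells and that a smaller pool reproducibly fractionates with mitochondria, without detectable nuclear or cytosolic contamination. Because 40 µg of each fraction represents different numbers of cells, she would need fraction yields to express that pool as a percentage. Whether it lies inside mitochondria, on their surface or on associated membranes is a follow-up question for gradient purification and protease protection.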